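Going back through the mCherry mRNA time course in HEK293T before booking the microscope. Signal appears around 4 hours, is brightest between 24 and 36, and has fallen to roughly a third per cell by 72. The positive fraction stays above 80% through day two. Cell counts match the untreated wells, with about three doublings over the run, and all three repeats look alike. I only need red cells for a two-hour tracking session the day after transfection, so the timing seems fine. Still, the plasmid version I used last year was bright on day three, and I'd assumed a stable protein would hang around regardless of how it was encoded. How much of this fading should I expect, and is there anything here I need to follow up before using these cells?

That amount of fading is just what you should expect, and nothing here needs following up. Book the microscope.

You're right that mCherry is stable, but it gets shared between daughter cells. Most of the mRNA is gone within a day or two, so little new protein is made and each division roughly halves the signal. Your cells double about every 24 hours, which gives 1.5 to 2 divisions between the peak and 72 hours. That predicts a quarter to a third of peak brightness, very close to what you see. Expect it to keep halving daily.

A plasmid keeps producing fresh mRNA for days, replacing the protein as it is diluted. If yours had an SV40 origin, it could also replicate in HEK293T, which helps keep day three bright.

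For the session, I'd do the following:

1. Keep the same transfection conditions and start imaging 24 to 30 hours later. Dilution over two hours is only about 6%, and continuing translation may offset even that.
2. Seed for roughly 30 to 50% confluence at imaging so that neighbouring cells are easy to separate. Transfect in the imaging dish if you can, and coat glass with poly-D-lysine, or fibronectin for migration, since these cells lift easily.
3. Use 37 °C with CO2 or HEPES-buffered medium, and let the dish settle on the stage for 20 to 30 minutes to limit focus drift.
4. Start with a frame every 3 to 5 minutes for whole-cell tracking, at the lowest illumination that gives clear outlines. Noticeable fading during the movie would most likely be bleaching, so reduce the exposure if you see it.

If your slot slips to day two, the cells should still be usable with a little more exposure. You would only need a second transfection, the plasmid or a stable line for tracking over several days.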